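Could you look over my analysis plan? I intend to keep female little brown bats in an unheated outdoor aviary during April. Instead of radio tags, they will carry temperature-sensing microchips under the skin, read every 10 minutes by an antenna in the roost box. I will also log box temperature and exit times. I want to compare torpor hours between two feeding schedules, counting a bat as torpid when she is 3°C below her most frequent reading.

First confirm that each bat's reference temperature is warm. In wild female little brown bats at a cool site, some show cold skin for days or until departure, which lowers cutoffs taken from their own readings and makes cold stretches score as normal. If your captives behave likewise, the heaviest torpor users could appear to use the least.

1. Plot each trace with box temperature and exits. Mark the mode, the pre-exit reading and the 80th percentile.
2. Find the warm plateau. It lies above about 32°C for skin tags in this species, but read your implants' level from the plots.
3. Keep your rule if all three marks sit there. If only some do, use a warm one and report how the choice alters durations. The percentile also sinks unless more than about a fifth of readings are warm.
4. If none does, verify the chip and discard faulty readings, then first try using any warm spells as the reference. Without any, flag that bat's durations as unreliable.

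Report daily minimum temperatures too, and compare feeding schedules with and without flagged bats.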